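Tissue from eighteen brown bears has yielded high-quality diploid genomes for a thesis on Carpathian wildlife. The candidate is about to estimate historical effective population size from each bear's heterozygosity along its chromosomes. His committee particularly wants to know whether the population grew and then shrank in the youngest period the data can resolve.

**1. Which PSMC runs does each bear require?**

Each requires `-p` values of `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, with everything else unchanged.

**2. If only the two split runs spike, does their agreement demonstrate a boom?**

No. Breaking up the first interval can generate false peaks as well as remove them. A clean unsplit run makes an artifact probable, though not certain.

**3. What if another bear spikes only when unsplit?**

He should use a split pattern for that bear. Each genome gets the pattern that minimizes its own extreme single-interval spikes.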